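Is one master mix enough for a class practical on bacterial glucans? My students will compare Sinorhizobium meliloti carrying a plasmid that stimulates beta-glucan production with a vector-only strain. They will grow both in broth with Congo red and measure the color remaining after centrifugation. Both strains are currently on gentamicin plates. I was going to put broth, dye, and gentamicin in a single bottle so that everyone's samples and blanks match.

One bottle is fine, provided you leave out the gentamicin. It can bring Congo red out of solution, and your students would mistake the sedimented dye for glucan binding. Identical blanks do not guarantee a correction, as tubes with bacteria may precipitate a different amount. Grow the starters with selection, harvest them, and resuspend in antibiotic-free broth. Then use the gentamicin-free mix for all samples and dye controls. The effect is known only qualitatively, from LB, so check your broth by incubating and spinning sterile dye mixtures with and without the antibiotic and looking for red pellets.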